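A splicing-dead reporter is meant to show what a dark cell looks like on the cytometer. The usual design alters one of two nearly invariant bases at the start of an intron. When the surrounding sequence is optimal, many cells fluoresce anyway, probably because inefficient splicing from numerous plasmids is enough to clear the gate.

The general difficulty is that a crippled component, supplied in bulk, can still produce a positive event. Users should bear this in mind for requests like the following.

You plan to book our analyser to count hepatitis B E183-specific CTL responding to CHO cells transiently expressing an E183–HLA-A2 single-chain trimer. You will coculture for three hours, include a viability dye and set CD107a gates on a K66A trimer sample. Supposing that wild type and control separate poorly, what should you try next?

Your gate depends on a one-residue mutant being inactive, although overexpression and a low response threshold can make up for much of its defect. K66A matches the altered intron base, and T cell triggering probably magnifies the remainder as plasmid abundance does. Real responders in the control would push your gate upward, so you would undercount specific cells.

Before adjusting antibodies or voltages, add an untransfected CHO sample and replace the mutant. K66A does not abolish E183 recognition, and tethering does not prevent it from lowering another trimer's expression. You need not stack mutations, as reporter designers do. Although several single helix changes fail, V152E alone silences these CTL and an unrelated Gag-specific TCR. Put it in your E183 trimer and verify that CD107a, IFN-γ and TNF all reach untransfected background. Then book a sort for high-expressing clones matched to wild type, and repeat the check.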